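Inside tumours of antibody-treated mice, immune cells can carry less of the receptor CD16a when given a drug that stops it being shed. The drug works, as blood cells show, but manufacture and internalisation probably shift within the tumour. A level set by several flows is an unreliable guide to any one.

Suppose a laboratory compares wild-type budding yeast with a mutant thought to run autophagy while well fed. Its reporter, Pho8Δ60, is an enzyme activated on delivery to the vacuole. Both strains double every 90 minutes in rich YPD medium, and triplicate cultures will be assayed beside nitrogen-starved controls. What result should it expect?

Here too a level stands in for a flow, and anything draining the pool will make that flow look small. Activated enzyme corresponds to the receptor, and the overlooked influence is probably dilution by growth. Although equal in both strains, dilution narrows their difference while assay background remains. Expect little or no increase, even from an active mutant. Starved controls barely divide, so their success offers no reassurance.

The immunologist can sample another tissue, but the yeast worker must stop division before declaring the mutant inactive. Give both strains 200 mM hydroxyurea, which leaves the autophagy-suppressing kinase TORC1 active, and compare protein-normalised activity at four and eight hours. An active mutant should climb while wild type stays flat.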